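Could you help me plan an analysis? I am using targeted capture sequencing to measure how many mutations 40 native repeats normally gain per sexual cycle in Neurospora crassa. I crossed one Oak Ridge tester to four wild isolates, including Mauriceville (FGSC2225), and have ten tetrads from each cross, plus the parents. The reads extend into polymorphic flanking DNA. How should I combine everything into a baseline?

Averaging whole crosses is customary, but it assumes every parent performs repeat-induced point mutation (RIP). Mauriceville largely does not, even with a proficient mate, so that cross will read about half your tester's rate.

Check every parent's rid gene. Assign each 2:2 mutation by its flanks, count it once, correct for detection, and divide each parent's total within a cross by ten. Build the baseline only from genomes showing clustered C-to-T or G-to-A changes at proficient levels, listing deficient ones separately. Evidence on Mauriceville is limited, so inspect its residual activity too.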